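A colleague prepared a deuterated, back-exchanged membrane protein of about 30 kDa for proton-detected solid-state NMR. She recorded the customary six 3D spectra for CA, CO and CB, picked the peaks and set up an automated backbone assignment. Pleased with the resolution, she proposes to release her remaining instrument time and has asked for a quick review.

She should keep the booking. In a chain this long, even narrow amide peaks coincide, confusing which carbons belong together, so automation may place only a quarter of the residues. She should add either the 4D pair, (H)COCANH and (H)(CO)CACONH, if sensitivity allows, or the nitrogen-linking 3Ds, (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. One complete pair could bring her to roughly half, after which returns diminish. These estimates rest on little evidence, and rerunning with subsets of her peak lists will show her own plateau.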